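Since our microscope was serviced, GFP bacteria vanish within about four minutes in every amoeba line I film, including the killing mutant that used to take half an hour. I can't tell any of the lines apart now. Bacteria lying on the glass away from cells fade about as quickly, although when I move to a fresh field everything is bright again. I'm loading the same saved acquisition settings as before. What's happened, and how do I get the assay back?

This is almost certainly photobleaching, since free bacteria fade too and unexposed fields stay bright. The service probably increased the light reaching the sample, so your saved settings now deliver a larger dose.

1. Check that the excitation switches off between frames and that no neutral density filter was removed. Ask the engineer what changed.
2. Cut the intensity to about a tenth, recovering signal with binning or gain. If needed, shorten exposures and take fewer frames or z-planes.
3. Film bacteria alone, adjusting until they keep about 90% of their brightness over a full movie.
4. Rerun wild type and the mutant, which should take about half an hour again.

Repeat the experiments filmed since the service, and record the power at the objective so you can match it next time.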